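"No band, so no phosphate" can be a mistaken reading of a Western blot. Some protein assemblies withstand the detergent and keep a phosphorylated site tucked away from its antibody, which binds once the subunits are separated. What a molecule is packed against helps to determine how much of it we detect.

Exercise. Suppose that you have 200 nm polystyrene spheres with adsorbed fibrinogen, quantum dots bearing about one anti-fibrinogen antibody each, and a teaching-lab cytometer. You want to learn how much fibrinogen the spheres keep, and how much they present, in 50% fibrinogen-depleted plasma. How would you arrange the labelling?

Solution. One binding signal is being asked to report both possession and presentation, which diverge whenever neighbours crowd a site. Fibrinogen takes the place of the phosphate, and loosely clustered plasma proteins probably act as the adjoining subunits, so labelling in plasma alone would understate what is kept. Here a wash is enough to part them.

Retained epitopes give only about 5–20% of their buffer signal in 50% plasma, depleted or not. Prepare four samples near 10¹¹ spheres/mL, purposely summing many per event, and use saturating probe. Label the first in buffer as the reference. Label and read the second in plasma to measure presentation. Expose the third to plasma, wash, and label in buffer to measure retention. Label the fourth in buffer, wash, and read in plasma to detect optical losses. If only the second falls, and free fibrinogen is confirmed negligible, the spheres keep their coat but present only a fraction of it.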